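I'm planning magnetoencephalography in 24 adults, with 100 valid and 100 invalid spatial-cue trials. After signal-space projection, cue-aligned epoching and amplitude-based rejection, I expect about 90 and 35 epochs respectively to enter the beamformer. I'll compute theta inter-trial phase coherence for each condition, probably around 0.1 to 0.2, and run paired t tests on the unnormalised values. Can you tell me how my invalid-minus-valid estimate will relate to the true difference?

With 100 trials per condition and a paired design, you might expect an unbiased difference. However, phase coherence is the length of an average of unit vectors, and it is biased upward more strongly when fewer epochs survive.

For completely random phases, its expected value is about 0.89 divided by the square root of the epoch count. That gives 0.09 for 90 epochs and 0.15 for 35, a spurious difference of nearly 0.06. If true coherence were 0.1 in both conditions, the gap would be roughly 0.04, and at 0.2 it would be roughly 0.025. These offsets are substantial beside your expected values. They also point the same way across participants, so pairing will not remove them, and 24 people could readily yield a false positive.

Your estimate will therefore be shifted positively, exaggerating a true invalid advantage and hiding or reversing a valid one. Repeatedly subsample each person's valid epochs to match their invalid count, or use pairwise phase consistency, which avoids this sample-size bias.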